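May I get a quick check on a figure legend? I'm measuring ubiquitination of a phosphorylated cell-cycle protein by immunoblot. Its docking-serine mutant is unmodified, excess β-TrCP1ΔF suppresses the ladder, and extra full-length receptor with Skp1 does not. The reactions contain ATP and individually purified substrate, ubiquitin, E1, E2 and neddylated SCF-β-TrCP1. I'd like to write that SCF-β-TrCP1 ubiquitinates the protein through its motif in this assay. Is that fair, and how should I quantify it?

The customary argument treats a dead motif mutant plus ΔF inhibition as proof that the ligase acts. Its weakness in cells is that both block one site, which an unidentified partner might need. There you would compare wild type and mutant after double knockout and add-back, checking your own line because the published evidence is limited and mixed.

Your reactions, however, contain only purified components, and SCF-β-TrCP1 is the sole E3. There is no alternative motif partner to displace, so your reading is sound and you can quantify as usual.

1. Choose a reaction time at which product is still accumulating and an exposure that is not saturated.
2. Include the routine lane without E3 to define background.
3. Measure the ladder above the unmodified band, subtract background, and normalize to substrate input.
4. Express each condition relative to the complete wild-type reaction, and show independent repeats.

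Keep the legend as proposed, including "in this assay." It describes what the enzyme does in a defined mixture, and you need no knockout cells to support it.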